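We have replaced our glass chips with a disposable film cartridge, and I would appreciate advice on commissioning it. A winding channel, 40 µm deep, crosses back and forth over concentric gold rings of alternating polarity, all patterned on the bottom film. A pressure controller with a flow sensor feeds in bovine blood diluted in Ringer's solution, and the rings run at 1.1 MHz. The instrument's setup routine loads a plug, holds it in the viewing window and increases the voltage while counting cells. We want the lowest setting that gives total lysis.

Bypass the hold step and calibrate while sample streams through. Your rings behave like interdigitated fingers, with strong fields at their edges and weak fields along their centrelines. In Ringer's solution at this frequency, negative dielectrophoresis parks held cells on those centrelines. The routine may therefore overshoot or find nothing, although a lower voltage would lyse cells forced across the edges.

Adjust the pressure until flow rate divided by channel cross-section is 1–2 mm/s. Once intact cells are exiting steadily, apply your top voltage and image the entrance and exit. Wait several transit times, calculated from the full winding length. A setting passes when cells continue to enter, none leave, and none gather on the rings or in the bends. Check that they return with the power off, cool the cartridge, and descend in 1 V steps until it fails. Repeat at higher speeds to build an operating curve.

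Keep runs short, rejecting those with outlet temperatures approaching 50 °C. Voltages from other layouts may not transfer, so verify yours by counting cells in the collected liquid.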